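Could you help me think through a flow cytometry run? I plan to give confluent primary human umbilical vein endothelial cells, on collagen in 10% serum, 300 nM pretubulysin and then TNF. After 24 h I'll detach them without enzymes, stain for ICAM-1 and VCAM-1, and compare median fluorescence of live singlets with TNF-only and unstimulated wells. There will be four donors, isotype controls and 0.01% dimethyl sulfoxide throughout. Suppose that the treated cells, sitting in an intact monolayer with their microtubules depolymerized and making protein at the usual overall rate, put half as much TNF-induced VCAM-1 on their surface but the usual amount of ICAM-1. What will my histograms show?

Let's follow the surface protein from the monolayer to the detector. Antibody at saturation gives fluorescence roughly proportional to the molecules per cell, so we need to ask whether harvesting or gating could distort that relationship.

First, we could lose antigen during detachment. VCAM-1 is sensitive to proteases, but we are avoiding them, and these immunoglobulin-family proteins generally stain well after chelation. To erase a twofold difference, the TNF-only cells would have to lose half their VCAM-1 while the treated cells lost none. That is unlikely with a prompt harvest and cold staining.

Second, we could select an unrepresentative population. Microtubule drugs arrest dividing cells and can make them round up and detach, while cells on collagen can come off in clumps that our singlet gate excludes. However, confluent endothelial cells divide little, and our monolayer is intact. We would need a large loss that was also biased by VCAM-1 level to move the median twofold. Scatter may shift somewhat, so we should check that the gates and yields suit both groups. Any modest change in autofluorescence will appear in the treated isotype sample and should be small beside the induced signal.

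We should therefore see unstimulated cells with VCAM-1 near the isotype and ICAM-1 modestly above it, since ICAM-1 is expressed at rest. TNF alone will move both well to the right, with ICAM-1 bright and VCAM-1 usually broader. With pretubulysin, the ICAM-1 histogram should lie almost on top of the TNF-only one. The VCAM-1 histogram should move left by about 0.3 of a decade on a log axis, or slightly less if background is appreciable, overlapping the TNF-only peak but remaining above unstimulated cells. After subtracting each donor's unstimulated median, we expect treated values of about 50% of TNF-only for VCAM-1 and about 100% for ICAM-1.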